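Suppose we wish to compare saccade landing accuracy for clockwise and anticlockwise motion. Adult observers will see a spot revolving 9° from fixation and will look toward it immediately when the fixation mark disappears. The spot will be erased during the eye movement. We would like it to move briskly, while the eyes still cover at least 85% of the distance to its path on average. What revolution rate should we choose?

Saccades shorten as revolving targets speed up, even far below the attentional tracking limit, so derive the rate from amplitude. Assume that gain g (amplitude/radius) follows linear speed v, as it appears to, with g ≈ 0.39 + 0.56 exp(−v/100). Inverting gives v = −100 ln[(g − 0.39)/0.56], about 20°/s for g = 0.85. One lap covers 2π × 9°, making the rate about 0.35 revolutions per second. Nothing here constrains direction, so analyse that separately. Pilot around 0.35 with stationary trials intermixed, retain short saccades, and choose the fastest rate that meets your gain requirement.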